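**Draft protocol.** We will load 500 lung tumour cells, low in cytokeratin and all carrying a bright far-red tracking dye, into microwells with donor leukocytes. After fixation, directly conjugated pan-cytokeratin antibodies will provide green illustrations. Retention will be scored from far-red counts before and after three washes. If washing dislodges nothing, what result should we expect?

**Comments.** A standard stain on a faint target raises a familiar problem: responses below a test's threshold register as absent. A feeding rat's chin can similarly seem insensitive to filaments meant for paws. Direct conjugates can overlook nine-tenths of cytokeratin-poor cells, which is why counting by cytokeratin calls for a bright secondary.

Many of these cells may indeed show no green. That can lower a count only if green decides who is counted, and here far-red does. Expect retention near 100%, and keep the stain.

1. Fix and stain as drafted.
2. Count far-red cells before and after washing.
3. Divide the second count by the first.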